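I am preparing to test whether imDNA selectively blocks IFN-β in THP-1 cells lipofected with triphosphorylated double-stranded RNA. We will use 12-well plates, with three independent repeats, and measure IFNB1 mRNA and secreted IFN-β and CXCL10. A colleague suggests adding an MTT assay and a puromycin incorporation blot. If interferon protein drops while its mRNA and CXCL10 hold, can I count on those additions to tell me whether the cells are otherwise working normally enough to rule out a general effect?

Put the puromycin pulse at 6 hours, using 1 µg/ml for 10 minutes, and read the immunoblot against total protein staining. Include untreated cells, RNA with imDNA, RNA with a T-ended control, and cycloheximide-treated cells. Run MTT on parallel wells at 20 hours.

Yes, in your system these assays will reveal a global shutdown and a loss of viability, provided the controls behave. In particular, cycloheximide must suppress the puromycin signal.

Without them, you would mistake toxicity for selective inhibition. With this RNA and imDNA, THP-1 cells lose translation and viability, and IFN-β falls because its mRNA is caught in the shutdown. CXCL10 mRNA stays on polysomes, so your apparent health control looks fine. The assays will not explain the trigger or the escape, both of which remain unknown.

Keep measuring incorporation and mRNA if you attempt a rescue. Caspase inhibition can bring IFN-β secretion back, with much more mRNA, while translation and viability remain impaired.

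If incorporation or MTT falls while CXCL10 holds, abandon CXCL10 as the health control and report the impairment.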